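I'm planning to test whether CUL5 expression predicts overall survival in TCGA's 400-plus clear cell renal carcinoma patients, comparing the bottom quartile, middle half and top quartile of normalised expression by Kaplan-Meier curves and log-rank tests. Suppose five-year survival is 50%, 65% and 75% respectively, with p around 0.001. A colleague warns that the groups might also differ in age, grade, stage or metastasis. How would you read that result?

Kaplan-Meier curves describe how each group fared, with whatever mix of ages and tumours it contains, and the log-rank test asks whether the separation is more than chance would readily produce. That suits your question, which is whether knowing CUL5 expression tells you something about survival.

Your colleague may well be right that the groups differ. Suppose the low-CUL5 tumours are more often high-grade or metastatic. Would that undo the finding? Those patients would still die sooner, and low CUL5 would still identify them, partly by marking aggressive disease. The imbalance would matter for a claim that CUL5 causes the difference or adds information beyond standard staging. The latter is a further question for an adjusted Cox model.

I'd read your result as good evidence that lower CUL5 expression predicts poorer overall survival in this cohort. You have groups chosen in advance, an orderly gradient and p around 0.001. Report it as an unadjusted prognostic association, with five-year survival rising from 50% through 65% to 75% as expression increases.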